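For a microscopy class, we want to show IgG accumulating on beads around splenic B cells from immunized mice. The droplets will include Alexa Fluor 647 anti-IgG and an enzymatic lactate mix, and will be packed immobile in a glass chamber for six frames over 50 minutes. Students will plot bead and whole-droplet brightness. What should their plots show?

Best answer: Drifting droplets usually trouble beginners, but yours are held still.

I'd think instead about putting two detection chemistries around a living cell. A closed compartment keeps the dye in, yet the cell and the other reagents may together stop it fluorescing.

Expect whole-droplet traces of two kinds, flat and falling. With the lactate mix, roughly a tenth to over half of the B cells cause marked dye loss, probably by oxidation, while empty droplets stay steady. Students could mistake dim beads for non-secretors, or discard those droplets and underrepresent high lactate producers.

Rehearse with the same cells in two chambers, omitting the mix from one. Have the class calculate each occupied droplet's percentage loss from its first to its dimmest later frame before considering secretion. Set the cutoff at the mix-free median plus three standard deviations, and mark cells above it "IgG unmeasurable". If many exceed it, count secretors in the mix-free chamber.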